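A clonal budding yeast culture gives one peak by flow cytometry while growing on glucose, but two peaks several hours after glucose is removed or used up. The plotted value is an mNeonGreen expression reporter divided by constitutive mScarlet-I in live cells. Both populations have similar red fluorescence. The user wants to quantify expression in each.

**Likely cause:** Part of the culture has acidified. Despite similar commonly cited pKa values, mNeonGreen is considerably more acid-sensitive in yeast than mScarlet-I. Equal expression can thus produce two ratio peaks.

**Check:** Treat strains expressing each protein constitutively in the same way. If constitutive green also separates, the reporter's split does not demonstrate regulation. This evidence for quenching is indirect, so confirm acidification with pHluorin2 in a strain lacking mNeonGreen. A low ratio of violet-excited to blue-excited emission marks acidic cells.

**Remedy:** Change both the readout and the denominator.

1. Express mScarlet-I from the promoter of interest and retest its response to an established stimulus.
2. Remove doublets and budding cells from the analysis.
3. Divide each event's red height by its forward-scatter height, which approximates general expression through size.
4. Verify that the constitutive red control rises with scatter and remains unimodal after division.

**What will not help:** Dividing by a control median moves both peaks equally. Exchanging the colors inverts the error. FRET sensors cannot simply be converted this way and may remain confounded.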